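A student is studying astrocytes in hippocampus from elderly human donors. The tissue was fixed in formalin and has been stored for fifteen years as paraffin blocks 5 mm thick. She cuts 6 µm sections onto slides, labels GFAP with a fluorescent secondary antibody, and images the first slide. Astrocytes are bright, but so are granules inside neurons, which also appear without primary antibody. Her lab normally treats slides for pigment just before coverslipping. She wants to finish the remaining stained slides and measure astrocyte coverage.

**1. When does quenching pigment after staining become a problem?**

It becomes a problem when blocks several millimeters thick are immunolabeled whole and solvent-cleared. In those specimens, copper sulfate applied after the antibodies can suppress specific signal along with the background, probably by acting on the bound fluorophores. Such blocks should receive copper after bleaching and before any antibody. The evidence for that order is qualitative and results differ between labs, so anyone adopting it should check it on matched pieces.

**2. Does this student need to change her lab's order?**

She does not. Although her source blocks are thick, she stained 6 µm sections on slides. Copper after staining is established practice for thin sections and usually costs only a modest amount of signal. Her astrocytes are bright, and the granules are probably lipofuscin, which would inflate her coverage measurement if left alone. She should go ahead as usual, with no need to stain a new set.

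**3. How should she finish and check the slides?**

1. Wash off unbound secondary antibody in PBS and rinse briefly in water.
2. Place a spare stained slide and a no-primary slide in the lab's copper bath, typically 1–10 mM copper sulfate in 50 mM ammonium acetate, pH 5. Use the lab's established time for sections and protect them from light.
3. Keep an adjacent stained slide and another no-primary slide in buffer without copper.
4. Rinse all four in water, wash in PBS, and coverslip in the usual mountant.
5. Image with identical settings, measuring granule brightness and background-subtracted GFAP signal separately.
6. If the granules dim and fine processes remain distinct, treat all remaining slides identically and measure coverage. If processes fade, shorten the bath or lower the concentration and check again.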